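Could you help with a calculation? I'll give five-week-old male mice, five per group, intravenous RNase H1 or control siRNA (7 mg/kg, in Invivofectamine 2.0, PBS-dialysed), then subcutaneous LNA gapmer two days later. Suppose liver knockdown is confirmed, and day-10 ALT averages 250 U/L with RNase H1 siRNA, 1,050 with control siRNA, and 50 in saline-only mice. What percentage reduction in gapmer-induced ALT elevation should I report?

The direct calculation gives 80%. After subtracting the saline baseline, the ALT elevation is 1,050 − 50 = 1,000 U/L with control siRNA and 250 − 50 = 200 U/L with RNase H1 siRNA, so the reduction is (1,000 − 200)/1,000. Dividing the raw values would give 76%, but that counts normal baseline ALT as part of the injury.

The lipid–siRNA pretreatment could itself raise ALT, and the saline mice would not reveal that. However, both gapmer groups receive the same formulation at the same dose, so a shared contribution cannot create the 800 U/L difference between them. Any transient rise should also have largely subsided by day 10, at least ten days after the siRNA injection. Even if a residual 50 U/L remained in both groups, the result would move only to 800/950, or about 84%, making your figure slightly conservative.

Report an 80% reduction in gapmer-induced ALT elevation relative to control siRNA, stating that the saline baseline was subtracted and giving the group means with their spread.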